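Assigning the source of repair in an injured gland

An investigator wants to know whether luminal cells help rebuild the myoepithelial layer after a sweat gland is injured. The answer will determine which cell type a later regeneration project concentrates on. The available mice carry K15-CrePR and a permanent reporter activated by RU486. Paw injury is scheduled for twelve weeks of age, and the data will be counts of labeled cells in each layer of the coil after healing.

A repaired cell can be assigned a luminal origin only if the label was confined to luminal cells beforehand. Dosing just before injury fails this requirement. The K15 promoter appears to broaden its activity as glands mature, and in adults as little as two days of RU486 marks myoepithelial cells. These cells persist, so a layer that repaired itself could appear to have been rebuilt by its neighbor. The later project would then pursue the wrong cell type.

The age at labeling must therefore be chosen separately from the age at injury.

1. Administer RU486 daily on postnatal days 5 through 9, during gland morphogenesis, at a dose piloted for pups. Do not substitute a later date, because the transition between days 9 and 21 is unmapped.
2. Take baseline paws on day 22. Identify luminal cells with K8 or K18 and myoepithelial cells with p63 or smooth muscle actin.
3. For each animal, use confocal stacks to calculate the off-target fraction, which equals labeled myoepithelial cells divided by all labeled coil cells. Continue only if it is near zero and luminal labeling is clearly above vehicle controls. If it fails, try a lower early dose or validate a different luminal driver.
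4. Raise the remaining littermates to twelve weeks without further RU486, then perform the injury. Retain uninjured controls, and put separately housed vehicle litters through the same procedures to measure leak.
5. After healing, score coil, duct and epidermis separately. Consider a luminal contribution only where myoepithelial labeling exceeds what initial contamination and leak could explain, allowing for expansion of those cells during repair.

Support for the early window is limited, and findings differ between laboratories. Confirm it with a pilot that includes adult induction using the same reporter, which should label both layers. The window should not be assumed to apply to other drivers or tissues.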